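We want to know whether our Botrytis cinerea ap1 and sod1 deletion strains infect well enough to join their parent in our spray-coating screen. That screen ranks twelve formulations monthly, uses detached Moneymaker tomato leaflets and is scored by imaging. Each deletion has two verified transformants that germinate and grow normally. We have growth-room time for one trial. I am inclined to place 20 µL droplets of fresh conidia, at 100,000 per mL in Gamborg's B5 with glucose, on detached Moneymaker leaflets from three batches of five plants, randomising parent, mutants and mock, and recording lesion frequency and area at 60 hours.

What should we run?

The proposed inoculum is generous: each droplet carries about 2,000 conidia, with glucose and salts to support them before they penetrate. That could conceal a modest defect in handling the host's oxidative response, which sparse spores in water might reveal. It would matter if you were asking whether these genes contribute to virulence. You are asking whether the strains make dependable lesions for ranking coatings, and supportive conditions are appropriate for that. A leaner inoculum could make even the parent erratic and waste your only trial.

Timing seems sound too. Much earlier, lesions would barely extend beyond the droplet, and much later they could reach the leaflet margins and erase differences. At 60 hours the parent should be spreading but still measurable. There is some risk that a mutant, more plausibly sod1, will lag or stall as a small necrotic spot, but recording both frequency and area separates failure to establish from slow expansion. A strain that barely spreads by then would leave little room to measure protection anyway.

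Normal germination and growth make poor spore fitness an unlikely explanation for weak infection, and two transformants per deletion guard against an incidental mutation. Three plant batches with randomisation should show whether performance is repeatable, while the mocks will reveal damage from detachment or medium. The mutants might respond differently to particular coatings, but that is for the screen itself to discover.

Run the trial as you describe it, with the parent, all four transformants and mock. Admit a deletion if both its transformants give frequent, spreading lesions in all three batches, large enough for your imaging to resolve a reduction. They need not match the parent's lesion size to be useful.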